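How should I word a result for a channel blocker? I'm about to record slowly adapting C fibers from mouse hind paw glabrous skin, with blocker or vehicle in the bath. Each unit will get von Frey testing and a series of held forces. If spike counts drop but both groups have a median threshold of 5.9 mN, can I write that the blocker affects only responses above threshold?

No. Filaments jump between fixed forces, so medians can tie even when thresholds differ. The case for a missed shift rests on that reasoning, without a head-to-head comparison of methods, but your sentence needs positive evidence of equivalence.

Use a feedback-controlled ramp, which detects threshold increases in these fibers. Drive a flat 0.8 mm tip from 0 to 100 mN over 10 seconds and read the force at the first spike. Calculate the blocker-minus-vehicle difference with its confidence interval. Report the lower spike counts, and write "threshold was preserved" only if that interval excludes a meaningful shift.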